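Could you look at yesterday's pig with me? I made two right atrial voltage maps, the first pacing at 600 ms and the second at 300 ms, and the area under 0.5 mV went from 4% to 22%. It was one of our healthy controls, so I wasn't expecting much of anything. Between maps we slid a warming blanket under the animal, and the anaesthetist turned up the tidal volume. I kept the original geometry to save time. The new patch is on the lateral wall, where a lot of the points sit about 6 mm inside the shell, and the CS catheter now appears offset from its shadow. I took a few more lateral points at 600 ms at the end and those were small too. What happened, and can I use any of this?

The map almost certainly shifted, and your lateral patch is most likely poor contact. Sliding the blanket in probably moved the pig relative to the mapping field, which explains the CS catheter leaving its shadow. With the old shell no longer marking the wall, you could easily have collected points in the blood pool. The larger tidal volume may have added to this by displacing the heart and upsetting respiratory compensation.

A true rate effect is much less likely, because voltage should have recovered when you returned to 600 ms. The CS catheter could also have slipped, which matters particularly if it was your positional reference or pacing site.

To check, look at the patch or reference position log around the time of the blanket, then compare CS electrograms before and after. Unchanged signals with a displaced icon favour a map shift, while changed signals suggest the catheter moved. Then inspect the lateral points. Blunt, far-field signals with low force, if recorded, support poor contact. Distance from the old shell can't settle that by itself.

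The first map is usable as your 600 ms baseline, and 4% is plausible for a control. Don't report the 22% as a rate effect. You could keep 300 ms points with independent evidence of contact for an exploratory regional comparison, but realigning the shell or filtering out internal points won't recover wall you never touched.

Next time, settle the blanket and ventilation before building geometry, and save a CS shadow to check between maps. Run 600, 300 and then 600 ms again, confirming 1:1 capture and contact by force (about 5 to 20 g) or intracardiac echo. If anything moves, redo the respiratory compensation and geometry. For a quick answer on rate, hold the catheter at a few lateral sites and switch cycle lengths without moving it.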